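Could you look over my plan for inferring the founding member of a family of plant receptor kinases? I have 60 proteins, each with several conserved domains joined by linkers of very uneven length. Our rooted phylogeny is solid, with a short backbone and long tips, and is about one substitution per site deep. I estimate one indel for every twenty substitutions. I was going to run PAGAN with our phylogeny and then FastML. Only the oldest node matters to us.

I would change the alignment step. With a family like yours, giving PAGAN the right phylogeny can degrade the oldest node even as most others improve. Clustal Omega does this too, and the reason is unsettled.

Make your main alignment with MAFFT E-INS-i (`--genafpair --maxiterate 1000`). It suits multiple domains and tends to outperform phylogeny-aware programs at the root. Make another with PRANK, and do supply your phylogeny there, because it helps at every depth. If you also want PAGAN, let it choose its own guide.

Send each alignment to FastML untrimmed, with your phylogeny, requesting marginal reconstruction and likelihood-based indels. Report conflicting positions as unresolved. Be wary of an ancestor much longer than your real kinases: pulling homologs into separate columns probably creates extra residues, and appears worse than packing columns too tightly.

Real proteins may depart from this simulation-derived advice. To check, evolve artificial sequences along your phylogeny, run both pipelines, and prefer the one whose root has the smaller proportion of extra, missing and wrong residues.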